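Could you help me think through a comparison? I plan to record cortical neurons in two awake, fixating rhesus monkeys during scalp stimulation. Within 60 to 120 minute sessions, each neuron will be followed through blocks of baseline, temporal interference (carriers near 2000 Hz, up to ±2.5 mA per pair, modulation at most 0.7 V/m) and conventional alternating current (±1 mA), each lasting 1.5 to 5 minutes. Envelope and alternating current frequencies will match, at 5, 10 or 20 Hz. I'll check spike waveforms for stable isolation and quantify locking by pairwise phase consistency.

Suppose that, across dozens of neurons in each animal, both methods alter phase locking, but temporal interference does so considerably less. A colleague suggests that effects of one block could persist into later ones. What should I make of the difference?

The natural reading is that temporal interference has a weaker influence on spike timing at these settings. You compare the same neurons at matched frequencies, and pairwise phase consistency isn't biased by differing spike counts.

Could carryover produce that gap? It would have to last through much of the next block, rival the direct effect in size and consistently favour one method. Fields of this order polarise neurons by a few tenths of a millivolt at most, and that decays within tens of milliseconds. Any entrained rhythm should lose its alignment within cycles to seconds, a sliver of a block lasting minutes. Longer aftereffects are mainly associated with ten minutes or more of continuous stimulation, and are modest changes in excitability or oscillatory power that wouldn't hold spikes to a later waveform's phase. Varying block order is ordinary good practice, but carryover is an implausible source of a large difference in both animals.

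I would conclude that both methods alter spike timing, and that temporal interference is considerably less effective as delivered, despite its higher scalp current.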